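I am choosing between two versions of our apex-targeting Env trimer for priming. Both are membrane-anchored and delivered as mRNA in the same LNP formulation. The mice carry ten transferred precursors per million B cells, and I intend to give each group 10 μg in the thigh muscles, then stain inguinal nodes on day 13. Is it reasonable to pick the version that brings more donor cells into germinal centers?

Yes, go ahead as planned. A shared intramuscular route can mislead when one arm is soluble apex trimer in Sigma adjuvant, which may need intraperitoneal delivery and a spleen readout to reveal its activity. Both of your candidates are mRNA-LNP, a format that primes rare precursors well from muscle, so that concern does not apply and you need no intraperitoneal group. Keep the dose, site and harvest day identical. Compare donor cells as a percentage of germinal center B cells in the inguinal nodes, confirming specificity with antigen and epitope-knockout probes.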